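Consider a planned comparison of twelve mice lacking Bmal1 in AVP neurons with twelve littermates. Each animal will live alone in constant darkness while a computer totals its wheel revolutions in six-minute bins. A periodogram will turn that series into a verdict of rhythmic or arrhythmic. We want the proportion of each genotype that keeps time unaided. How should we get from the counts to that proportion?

Score both genotypes on one assay, in the same late window, after identical lighting. To see why, write the counts as

counts(t) = baseline + A(t) × cycle(t) + noise.

A periodogram detects the cycle when its amplitude, A, stands out from noise within the chosen window. In one Avp-Bmal1 line, most wheel rhythms become undetectable after approximately 10 to 20 dark days. An early window and a late window can therefore give opposite verdicts on one mouse.

It follows that recording should extend well beyond day 20. Take about 28 days, analyze the last seven, and calculate rhythmic mice divided by scorable mice. Require rhythmic controls and sufficient running. This window is serviceable rather than demonstrably optimal, since fewer cycles make small amplitudes harder to detect.

Amplitude and noise might also depend on the assay. Weak home-cage rhythms appear to survive in most knockouts, although cohort and scoring differences could account for that. Since laboratories' results disagree, test your line with and without wheels, over identical windows, before declaring it arrhythmic.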